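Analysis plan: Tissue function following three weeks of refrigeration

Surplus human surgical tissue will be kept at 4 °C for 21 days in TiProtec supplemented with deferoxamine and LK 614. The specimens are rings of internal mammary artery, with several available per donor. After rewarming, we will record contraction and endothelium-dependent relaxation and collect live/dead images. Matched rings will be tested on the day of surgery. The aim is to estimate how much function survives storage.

Keep both iron chelators in the solution, as specified. The case for omitting them arises in human lung slices held beyond two weeks and rewarmed in their storage solution, where they can depress metabolism without changing live/dead staining. Our duration is similar, but our specimens are blood vessels, in which protection against iron-dependent cold injury is established. The standard formulation therefore applies, and no chelator-free arm is needed.

Rings from each donor will be randomized to fresh testing or storage. Both groups will undergo the same equilibration and receive the same agonist concentrations. Replicate rings will be averaged so that the donor is the unit of analysis.

Retained contraction will be calculated as 100 × stored active force / fresh active force, where active force is peak force minus resting force. Relaxation will be expressed as a percentage of precontraction and compared as a paired difference. We will report individual donor values and means with 95% confidence intervals. Live/dead images will provide supporting information about membrane integrity.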